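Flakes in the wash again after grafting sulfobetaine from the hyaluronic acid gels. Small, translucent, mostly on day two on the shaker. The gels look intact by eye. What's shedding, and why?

My best bet is that you're shedding the grafted skin, with some HA attached. Polysulfobetaine and HA swell differently, especially when salt levels change, so a thick graft strains the soft gel until shaking peels it off. The delay fits gradual swelling, and a lost skin is easily invisible by eye.

The candidates, in order, are:

1. The grafted layer is delaminating. Halve the grafting time or monomer concentration, crosslink the HA more firmly, and keep the reaction and washes near physiological ionic strength. If you use ATRP, about one free initiator per ten monomers keeps the graft thin.

2. Ungrafted polysulfobetaine is washing out. It can form translucent pieces in cool, low-salt water, so this moves to first place if you wash in deionized water. Rinse immediately in warm 0.5 M NaCl and step down to PBS. Keep any free ATRP initiator, since cutting it lengthens the chains.

3. The HA surface itself has weakened. Radicals, particularly from copper with ascorbate or from persulfate, cleave HA, and alkaline conditions can hydrolyse ester crosslinks. Shorten the exposure, stay near neutral pH, and remove any copper promptly with EDTA.

To separate them, collect some flakes and warm half in 1 M NaCl at 40 to 50 °C. Free polymer should dissolve, while crosslinked material persists. Rinse and dry the rest for ATR-FTIR. Sulfonate bands near 1040 and 1180 cm⁻¹ with the ester near 1725 cm⁻¹ indicate polysulfobetaine, while strong HA carboxylate near 1610 cm⁻¹ means gel is coming away too. Rely on the ester, since HA overlaps at 1040. Toluidine blue staining of the flakes is another quick check for HA.

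Next batch, include a gel taken through the chemistry without monomer, since flakes there point to HA damage. Also wash a few grafted gels without shaking, one per well, because collisions alone can scuff them.

Check surviving gels for sulfur and bare patches before using them. If they're for implantation, compare roughness with bare gels too, since a thick, rough graft may worsen fibrosis. If even a thin graft sheds, copolymerize sulfobetaine into methacrylated HA or couple on short, ready-made chains.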